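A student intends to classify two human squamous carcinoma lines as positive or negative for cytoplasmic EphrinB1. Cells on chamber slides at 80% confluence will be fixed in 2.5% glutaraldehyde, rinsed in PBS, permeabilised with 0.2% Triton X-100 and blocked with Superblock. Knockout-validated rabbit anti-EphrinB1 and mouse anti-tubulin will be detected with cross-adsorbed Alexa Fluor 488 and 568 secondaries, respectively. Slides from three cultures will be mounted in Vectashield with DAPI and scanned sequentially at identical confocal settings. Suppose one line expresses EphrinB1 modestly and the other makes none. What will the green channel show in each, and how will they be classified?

Your antibody validation, cross-adsorbed secondaries and sequential scanning deal well with cross-reactivity and bleed-through, but none addresses fluorescence from the fixed cells themselves. Glutaraldehyde reacts with cellular amines to form products that fluoresce broadly, including strongly under 488 nm excitation. At 2.5%, with no reduction step, this cytoplasmic glow is likely to rival or exceed a modest specific signal. PBS and Superblock won't remove it, and identical settings will simply record it in both lines.

Leftover aldehydes can also capture antibodies, while heavy crosslinking can mask the epitope. Blocking should reduce the capture, so I'd consider these secondary, though both would further narrow the real difference.

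Expect diffuse green cytoplasm in both lines, probably at similar brightness. Read at face value, both will be classified as positive, making the non-expressing line a false positive. Thresholding against unstained fixed cells could instead make both look negative. Have the student fix in 4% formaldehyde for 10–15 minutes, or, if glutaraldehyde is needed for the microtubules, use about 0.1–0.25% followed by fresh sodium borohydride. Set the threshold using unstained, secondary-only and ideally knockout cells, and confirm the classification by western blot.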